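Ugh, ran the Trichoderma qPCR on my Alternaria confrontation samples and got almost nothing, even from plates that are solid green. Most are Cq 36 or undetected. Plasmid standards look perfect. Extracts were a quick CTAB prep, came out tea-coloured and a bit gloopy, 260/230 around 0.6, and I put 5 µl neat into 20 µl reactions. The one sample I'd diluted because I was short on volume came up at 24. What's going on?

Your extracts are almost certainly inhibiting the PCR. The diluted sample working is the giveaway, and the colour, gloopiness and low 260/230 all fit carryover of Alternaria melanin and polysaccharide. At 5 µl, a quarter of each reaction is that extract. The plasmid standards look perfect because they contain none of it.

Take three or four failed extracts and run 2 µl each of neat, 1:10, 1:100 and 1:1000, with a no-template control. Tenfold dilution should add about 3.3 cycles, so a Cq that falls or barely moves shows inhibition. Alongside, spike each dilution with plasmid at a level well above the sample's own signal and compare it with the same spike in water. A delay of more than about one cycle means it is still inhibited.

Then rerun everything at the lowest dilution that behaves in your darkest extract, probably 1:50 or 1:100. Adding non-acetylated BSA at 0.4 µg/µl final often helps with melanin, and it should go in the standards too. Cut the end off the tip for the first dilution, because viscous extracts pipette badly.

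If dilution loses your weaker samples, use an inhibitor removal column designed for humic substances or polyphenols, since melanin tends to follow DNA through a plain ethanol precipitation. The fallback is to re-extract with a soil DNA kit. For future CTAB preps, use only 20 to 50 mg of mycelium, include 1 to 2% PVP and 1.4 M NaCl, and do a second chloroform extraction. Growing the cultures on cellophane keeps agar out.

If the spike amplifies normally but a green sample stays negative, suspect poor lysis of the conidia and add bead beating. Check yield with a fluorescent dye, as absorbance is unreliable in brown extracts.

Don't use any of the neat results, or even the 24 until it passes the dilution check. Inhibition probably varies with the amount of Alternaria, so it could masquerade as a treatment effect.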